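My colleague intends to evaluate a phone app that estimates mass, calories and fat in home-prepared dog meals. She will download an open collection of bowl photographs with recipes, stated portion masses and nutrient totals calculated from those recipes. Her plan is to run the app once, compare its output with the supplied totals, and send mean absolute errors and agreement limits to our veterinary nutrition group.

The plan needs a reference check before the comparison. One vastly overstated weight of chicken or oil would inflate a bowl's totals, and the app would take the blame. Agreement limits are especially vulnerable because they depend on squared deviations. With human meals in Nutrition5k, gross errors in under one percent of test dishes leave mass, energy and fat limits up to ten times too wide. Whether the dog-meal collection has similar faults is something her check should find out.

Before viewing the app's output, she should inspect each target's extremes, search for strange ingredient weights, and confirm that recipes add up to their portion masses. She should fix gross errors where the photograph or other independent evidence supports a change, then recalculate mass and every nutrient. A bad miss by the app does not justify an edit.

Scoring that single run against both sets of totals will reveal how much the faults matter. She can preserve comparability by listing both results and the number of bowls amended. I recommend proceeding with this audit added.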